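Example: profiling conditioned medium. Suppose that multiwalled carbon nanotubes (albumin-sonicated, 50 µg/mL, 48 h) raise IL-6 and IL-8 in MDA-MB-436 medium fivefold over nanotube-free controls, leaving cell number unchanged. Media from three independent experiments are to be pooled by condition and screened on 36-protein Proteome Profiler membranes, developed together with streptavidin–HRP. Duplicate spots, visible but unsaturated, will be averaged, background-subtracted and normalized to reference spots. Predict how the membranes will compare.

The fivefold increase is already present in the medium, so the issue is how faithfully the membranes will report it. Equal-volume pooling preserves the average concentrations, and unchanged cell number makes equal volumes a fair comparison.

With one pool per condition, measurement variation could look like a change in secretion. Duplicate spots and reference normalization do not remove all differences between membranes, but those developed together might disagree by roughly 10–30% for clearly visible spots. That could explain a 1.3-fold difference in a faint spot. Erasing a fivefold difference would require an error of severalfold, which is unlikely.

Limited antibody capacity could compress the response even when the image is unsaturated. At a rough 1–10 ng/mL, a millilitre of medium contains about 0.05–0.5 pmol of IL-6 or 0.1–1 pmol of IL-8. The higher amounts could approach the working limit of an array, so fivefold more cytokine might give only two- or threefold more signal. Losing the difference entirely would require the control to be at the binding plateau already, which moderate, unsaturated spots give no reason to expect.

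Nanotubes can also adsorb cytokines. At 50 µg/mL and roughly 200 m²/g, they offer about 100 cm² per millilitre, enough for tens of micrograms of protein. However, they are already coated with albumin, and any serum adds competing protein in great excess. More decisively, the stated increase describes what remains in the medium after 48 hours of contact. Routine clarification will limit carryover onto the membranes.

The nanotube membrane should therefore show clearly stronger IL-6 and IL-8 duplicate spots, with similar reference spots on both membranes. The normalized increases will probably be severalfold, though they may fall short of five. The other proteins cannot be predicted from these facts, and any new hits would need ELISA on the unpooled media.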